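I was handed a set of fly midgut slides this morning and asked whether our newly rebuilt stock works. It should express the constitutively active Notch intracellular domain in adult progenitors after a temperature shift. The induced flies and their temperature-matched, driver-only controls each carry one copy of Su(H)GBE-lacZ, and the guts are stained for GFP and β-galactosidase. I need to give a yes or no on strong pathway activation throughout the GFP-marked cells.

Is this reporter sensitive enough? It would fail me if I needed the faint baseline Notch activity in normal stem cells, for which I would use E(spl)mβ-lacZ with a Notch RNAi control. But I am looking for strong ectopic activation, which Su(H)GBE-lacZ detects well, so these slides will do. I will image both groups at identical settings and score the fraction of GFP-marked cells with bright β-galactosidase in each gut. If the stock works, most marked cells should be bright, while bright staining in controls should be confined mainly to enteroblasts.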